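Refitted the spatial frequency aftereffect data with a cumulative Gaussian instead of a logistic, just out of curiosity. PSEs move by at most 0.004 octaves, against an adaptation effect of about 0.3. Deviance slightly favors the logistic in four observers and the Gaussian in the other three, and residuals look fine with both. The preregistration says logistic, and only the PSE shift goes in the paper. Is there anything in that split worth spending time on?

No, a four to three split with small deviance differences is what you'd expect when two functions fit equally well. The logistic and cumulative Gaussian are nearly identical except in the tails, where a few stray responses can tip the comparison either way. Your largest PSE change is only about 1% of the adaptation effect, and the residuals give you no reason to look further.

Keep the preregistered logistic and carry on with the paper. If you like, add one sentence: "Refitting with a cumulative Gaussian changed PSEs by no more than 0.004 octaves."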